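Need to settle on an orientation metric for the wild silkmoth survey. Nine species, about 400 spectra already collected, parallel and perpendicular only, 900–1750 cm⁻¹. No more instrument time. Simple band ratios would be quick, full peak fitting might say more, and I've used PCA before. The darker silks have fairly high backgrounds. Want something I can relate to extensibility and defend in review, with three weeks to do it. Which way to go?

Use a band ratio as your main metric, backed by peak fitting on a subset. With only two polarizations, fitting everything still won't give full orientation distributions, and the dark silks would make the components unstable.

1. In week one, remove spikes and set a signal-to-noise cutoff before looking at extensibility. Integrate amide I over about 1620 to 1700 cm⁻¹, using the same local linear baseline anchors throughout. Calculate R as perpendicular over parallel area for each pair, so higher values mainly mean better sheet alignment. Don't normalize each spectrum to its total area, which distorts the ratio.

2. In week two, test robustness. Shift the windows by 5 to 10 cm⁻¹, try a second baseline method, and see whether the species ranking holds. Amide III, around 1210 to 1280 cm⁻¹, should show the opposite polarization preference. Fit three or so pairs per species with shared positions and widths to check that R tracks the sheet component near 1668 cm⁻¹. If the helix component near 1658 cm⁻¹ is equal in both directions, check that the helical bands near 1266 and 1416 cm⁻¹ are too before calling the helices unoriented, since aligned α and 3₁ helices may cancel in amide I.

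3. In week three, relate log R to extensibility and write up. Average by fiber, then individual, then species, and plot the uncertainty on both axes. Your sample size for this comparison is nine, so use one predictor, repeat the analysis leaving out each species, and check whether one genus drives the trend.

Reviewers are likely to ask whether pigment biases the result. Add backgrounds and noise matching your darkest silks to some clean spectra, then show how far R moves. If amide I proves unreliable, try amide III for all nine species.

Full fitting becomes worthwhile if the subset shows large differences in sheet content, because the whole-band ratio mixes composition with alignment. PCA is useful for spotting outliers and session effects, but its leading components may mostly describe fluorescence.

Call R an orientation index in the paper, since a true order parameter would need crossed-polarization data or extra assumptions.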